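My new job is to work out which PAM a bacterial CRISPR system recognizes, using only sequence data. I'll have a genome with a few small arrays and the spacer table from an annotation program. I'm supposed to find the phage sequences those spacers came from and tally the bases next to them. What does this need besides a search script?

A spacer table is made by subtraction: the program decides what the repeat is and calls everything between copies a spacer. If its repeat is eight bases short, each of my queries inherits those bases. Requiring whole matches could then cost me real targets, and the PAM could sit inside what I'm calling the protospacer.

CRISPRCasdb did misplace the boundaries across a cluster of short type I-B arrays in Leptospira interrogans serovar Lai. I have no rate for other genomes, and agreement among my arrays wouldn't clear them.

So my first task is to look at the ends. I'll deduplicate the spacers within each repeat family, orient them alike, and line them up from the front and then the back. I'll also hold the repeat against a characterized relative in both directions.

One common base won't persuade me to trim, but a block on nearly all of them will. Moving it makes the repeat whole, which is reason enough, even though better search results haven't been demonstrated. If I find one, I'll give it back to the adjoining repeats, extend the outer copy that gets none, and search from those boundaries. Otherwise I'll keep the table.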